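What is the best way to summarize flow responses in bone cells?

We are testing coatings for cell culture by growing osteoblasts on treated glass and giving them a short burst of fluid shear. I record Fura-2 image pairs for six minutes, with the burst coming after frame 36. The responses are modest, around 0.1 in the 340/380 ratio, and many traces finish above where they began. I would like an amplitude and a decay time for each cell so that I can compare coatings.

Those raised endings could be persistent calcium, drift, or both. Fura-2 can fade at different speeds at its two excitation wavelengths, so even the ratio can creep. With responses this small, simple baseline subtraction could leave your decay times badly biased. Drawing a line from start to finish would also remove any real plateau.

Instead, estimate drift solely from the 36 frames preceding shear, provided they are free of spontaneous activity. Using aligned, background-subtracted images, fit the mean ratio of the cell-covered region with D(t) = a·exp(−bt), leaving b free in sign. Project that curve to six minutes and multiply every cell's trace by D(0)/D(t).

Next, subtract each cell's corrected pre-shear average, discarding values more than two standard deviations out. Take the amplitude A at peak time tp and obtain τ from A·exp[−(t − tp)/τ]. Add a constant if the residuals reveal a remaining plateau.

Do this separately for every movie. Before ranking coatings, verify that nonresponding cells are level throughout and that the ranking survives shifting b within its uncertainty.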